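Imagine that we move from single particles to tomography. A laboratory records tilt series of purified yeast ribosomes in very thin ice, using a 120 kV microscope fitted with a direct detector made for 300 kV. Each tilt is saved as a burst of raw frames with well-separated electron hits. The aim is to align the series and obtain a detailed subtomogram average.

The sensor responds to an electron in the same way whatever the stage angle. Most hits make compact spots, and their centroids serve us well. Some make sprawling patches, apparently because the electron scatters back through the sensor. Would you average the position of all that charge? You would be following the trail away from where the electron arrived. Simply picking the hottest pixel does better.

The best choice, though, is to let the patch express our uncertainty. Correct the gain, apply a threshold and collect touching pixels. For spots of up to four pixels, record a sub-pixel centroid. For anything bigger, give every pixel an equal fraction of one count. Ten pixels receive a tenth each. That electron still supplies coarse contrast while contributing much less fine noise.

Treat the boundary as a first guess, because the evidence comes from single-particle work on one detector model. Compare the rules through half-map correlations, using identical subtomograms and alignments. Once satisfied, go back to motion correction and align afresh.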